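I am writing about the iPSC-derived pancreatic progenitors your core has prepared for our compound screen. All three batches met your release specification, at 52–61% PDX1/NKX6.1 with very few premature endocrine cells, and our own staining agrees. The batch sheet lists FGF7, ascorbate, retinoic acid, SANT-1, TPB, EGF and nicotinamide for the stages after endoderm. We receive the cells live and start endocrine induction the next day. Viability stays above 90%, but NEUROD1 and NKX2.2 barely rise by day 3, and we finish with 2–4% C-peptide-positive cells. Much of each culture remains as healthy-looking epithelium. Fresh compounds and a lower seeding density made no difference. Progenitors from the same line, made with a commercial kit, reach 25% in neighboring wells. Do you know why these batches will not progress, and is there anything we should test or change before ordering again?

My best guess is that our progenitors are poorly primed because the recipe includes no BMP inhibitor. Without one, PDX1/NKX6.1 cells can carry an intestinal program and induce poorly, which neither of our release criteria would catch. The kit cells largely clear your medium and the line, and the flat NEUROD1 and NKX2.2 place the block at or before endocrine commitment.

Please hold the next order while we compare the CDX2-positive share of PDX1/NKX6.1 cells in our progenitors and the kit's. A high share in ours would support this explanation without proving it. From one endoderm batch, I would then compare the current recipe with one containing 50 ng/mL Noggin throughout stages 2–4, each with and without EGF and nicotinamide for the final two days. That also tests the second possibility, that continued growth signaling keeps the cells as progenitors. We should check that Noggin preserves PDX1/NKX6.1 in your line. LDN193189 at 100–200 nM from the retinoic acid step onward is another option to test.

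Handling is worth excluding if the kit cells were not transferred and plated in the same way. With any remaining cells, try aggregation or 1 µM latrunculin A for the first 24 hours of induction, since spread epithelium can resist commitment. Include kit controls, measure NEUROG3, NEUROD1 and NKX2.2 on days 2–3, and decide on final C-peptide/NKX6.1, because CDX2 can fall without yield improving.

I would not screen with the current batches. If time is short or the pilot fails, we can make your progenitors with the kit, and either way we should add a small endocrine induction test to our release criteria.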